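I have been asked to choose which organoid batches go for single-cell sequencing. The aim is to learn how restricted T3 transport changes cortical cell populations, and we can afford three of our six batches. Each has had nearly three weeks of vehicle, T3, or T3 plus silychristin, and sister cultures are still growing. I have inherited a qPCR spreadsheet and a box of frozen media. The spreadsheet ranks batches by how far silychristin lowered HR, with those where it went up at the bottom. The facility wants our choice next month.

I should choose batches by how clearly silychristin reduces T3 removal from the medium, and set the HR ranking aside. Over weeks with T3, this inhibitor can raise responsive transcripts beyond T3 alone. The spreadsheet may therefore reject well-inhibited cultures, and we could end up attributing cell population differences to a blockade we never established. Reversing the ranking would not help, because deiodinase inhibition raises the same genes.

First I need to see whether the frozen media are usable. They must share a collection time, 48 to 72 hours after a complete change, and include T3 medium incubated without organoids. I also want an iopanoic acid reference.

If those are missing, I will use untreated sister cultures, with six to ten organoids per 4 mL. The arms will be vehicle, 20 nM T3, T3 with 100 µM silychristin, T3 with 30 µM iopanoic acid, and organoid-free T3. Inhibitors get a 24-hour head start before two to three weeks together with hormone.

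From LC-MS/MS, I will work out 1 − (T3 with organoids / T3 without). I expect most of the hormone to disappear with T3 alone, and about half as much with silychristin. Pilot material from this line will set my cutoff. Any batch with marked shrinkage or apoptosis is out, since it could pass simply by having less living tissue.

Then I need both 3,3′-T2 and 3′-T1. For a transport study, T2 / (T2 + T1) should stay close to the T3-only value, while the iopanoic acid arm should be nearly all T2. I will also check how much of the missing T3 their sum explains.

SOX2 staining can support the choice if silychristin partly preserves the positive fraction. Bulk SOX2 RNA may miss that.

I will send three passing batches with their matched controls. This approach has thin support and cannot exclude off-target effects, so any claim about genetic MCT8 deficiency will need checking in mutant organoids.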